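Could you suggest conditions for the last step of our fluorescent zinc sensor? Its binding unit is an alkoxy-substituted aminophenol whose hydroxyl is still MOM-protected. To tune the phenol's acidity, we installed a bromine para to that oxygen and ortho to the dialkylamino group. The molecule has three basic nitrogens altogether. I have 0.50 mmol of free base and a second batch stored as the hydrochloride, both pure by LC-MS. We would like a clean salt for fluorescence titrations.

Use the free base and deprotect it with HBr. Your ring is activated enough that ordinary methanolic HCl could remove bromine and put chlorine in its place, leaving you titrating a mixture of sensors. The likely cause is reversible bromination in acid. If bromide is the only halide present, rehalogenation can return your intended compound. Set the hydrochloride batch aside, since it brings its own chloride.

1. Rehearse on a few milligrams, because these conditions have little precedent and your fluorophore may behave differently.
2. Cool 0.50 mmol in 5 mL of dry methanol to −60 °C.
3. Add 0.15 mL of acetyl bromide dropwise, as HBr forms exothermically. Omit electron-rich scavengers, which would trap bromine.
4. Hold cold for half an hour, then stir at room temperature for about 12 hours.
5. Verify conversion and concentrate directly to the hydrobromide.
6. Inspect the LC-MS for a 3:1 chlorine pair 44 units below your ⁷⁹Br ion and a halogen-free peak 78 units below it.
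7. Determine the HBr content by elemental analysis before preparing titration solutions.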